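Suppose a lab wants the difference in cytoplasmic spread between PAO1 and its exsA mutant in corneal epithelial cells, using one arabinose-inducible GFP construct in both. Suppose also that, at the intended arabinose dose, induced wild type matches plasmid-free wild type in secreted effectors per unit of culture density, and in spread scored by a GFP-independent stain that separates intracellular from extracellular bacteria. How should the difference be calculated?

Let W and M be the spreading fractions of unlabeled wild type and mutant, and let d be any wild-type spread lost through labeling. The mutant stays vacuolar, so the measured difference is (W − d) − M.

That loss is a concern when induction lowers secretion and visible spread, as it does with one pBAD-GFP construct in PAO1. Wild type then needs a type III secretion reporter.

Here, both secretion and independently stained spread match the plasmid-free control, making d effectively zero. Induce both strains and subtract their measured fractions as usual.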